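A living system goes on changing after it responds to a stimulus. Signals are cleared and secondary effects set in, so a difference that is large at first may be small, absent or inverted by the time it is measured.

Manganese injected into mouse cortex illustrates the shrinkage. It travels along nerve fibres and brightens their targets on MRI within hours. By the following day some targets have faded, probably because the source is exhausted while removal goes on.

The larval fly gut shows how the apparent direction can change. Disabling dynamin, a membrane-trafficking protein, hinders fat export, and droplets pile up by six hours. At a day they are scarce, possibly because absorption has also failed, and an observer might infer that the block reduces fat storage.

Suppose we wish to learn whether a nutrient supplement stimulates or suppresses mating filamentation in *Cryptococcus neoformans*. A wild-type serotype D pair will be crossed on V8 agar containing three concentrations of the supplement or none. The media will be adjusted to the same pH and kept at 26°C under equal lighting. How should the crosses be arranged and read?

Mixing sets the response going, like the injection or the dynamin block, and the conventional reading of a spot's fringe after several days resembles the next-day sample. Mutants that have lost a mating repressor can filament by about 8 hours but later show thinner fringes than wild type, probably because their response both opens and closes early. A supplement that relieved repression might do likewise and be reported as a suppressor. This is only a suspicion, since a nutrient is not a mutation and even the mutant pattern varies between laboratories.

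To settle it, run ordinary spots beside slides thinly coated with each medium. Apply the same diluted mixture to one end of every slide, tilt to spread it, and keep the film moist. Look first at about 8–9 hours, when untreated cells have few or no filaments, and again at 18 and 44 hours. Compare filaments per microcolony in sparse interior fields of similar density. Take earlier onset with more interior filaments as stimulation, even if the treated spots finish with the thinner fringe.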